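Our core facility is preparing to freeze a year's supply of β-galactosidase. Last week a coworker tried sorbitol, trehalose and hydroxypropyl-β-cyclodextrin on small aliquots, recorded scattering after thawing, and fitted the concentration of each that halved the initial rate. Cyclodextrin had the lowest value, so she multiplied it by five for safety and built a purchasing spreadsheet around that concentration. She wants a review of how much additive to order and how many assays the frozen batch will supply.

Neither figure can be approved yet, because both depend on a recovery she has not measured. Her fitted concentration describes the slowing of aggregate growth after thawing. Most of the enzyme could already be insoluble by then, even in a tube whose trace is perfectly flat. A fivefold margin is no guarantee, as full protection can require tens of times the flattening dose. Reports of low-dose benefit vary for untested reasons, so she needs to check this enzyme in its own buffer.

She should pilot all three additives, starting well below 1 mM and finishing at tens to hundreds of millimolar. After thawing and hard centrifugation, she should divide each supernatant's protein absorbance by that of never-frozen enzyme and subtract the ratio from one. Only conditions where this sedimented fraction falls to zero should be priced. A cheap polyol may then beat the cyclodextrin.

The order in grams is the chosen molarity times the batch volume in liters times the molar mass. The assay count should come from activity measured in the thawed pilot, because dissolved enzyme is not necessarily active.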